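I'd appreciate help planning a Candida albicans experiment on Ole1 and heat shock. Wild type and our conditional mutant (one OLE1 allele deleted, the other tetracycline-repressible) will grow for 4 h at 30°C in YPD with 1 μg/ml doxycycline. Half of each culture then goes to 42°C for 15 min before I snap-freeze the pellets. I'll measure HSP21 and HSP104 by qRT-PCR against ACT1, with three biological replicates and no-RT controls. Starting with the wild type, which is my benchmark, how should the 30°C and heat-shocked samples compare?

Your wild-type cells spend four hours growing in rich medium at a comfortable temperature, with no tetracycline-responsive regulator for doxycycline to act on. Could the drug stress them anyway? It can chelate iron and affect mitochondria, but those effects generally need tens of micrograms per millilitre or more. To obscure your comparison, it would have to switch on much of the heat shock response beforehand, which is very unlikely at 1 μg/ml. Both halves also receive the same exposure.

On reaching 42°C, the cells experience protein unfolding and activate Hsf1 within minutes, so at 15 minutes chaperone transcripts should be around their peak. Slow warming or a long wait at harvest could blunt this, but a prewarmed flask in a shaking water bath, followed by a brief spin and freezing, will capture them well before they adapt or recover.

You should see strong induction of both genes relative to ACT1. HSP21 should be barely expressed at 30°C and will probably show the larger rise, roughly a hundredfold or more, while HSP104 starts from a higher baseline and should rise roughly tenfold to several tens of fold. That gives you a sound benchmark for the mutant.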